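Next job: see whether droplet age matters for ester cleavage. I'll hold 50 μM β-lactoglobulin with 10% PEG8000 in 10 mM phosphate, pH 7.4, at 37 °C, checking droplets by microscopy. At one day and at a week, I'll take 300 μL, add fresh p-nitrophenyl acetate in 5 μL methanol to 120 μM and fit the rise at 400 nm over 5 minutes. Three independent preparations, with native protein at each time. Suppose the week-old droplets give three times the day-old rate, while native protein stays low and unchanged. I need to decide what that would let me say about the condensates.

Some colour will appear without catalysis, because p-nitrophenyl acetate hydrolyses in buffer, at roughly a few tenths of a percent per minute or less under these conditions. The native samples put a ceiling on that background, and it is low and unchanged. Any constant acceleration by PEG would apply at both ages, shrinking the ratio instead of creating it. PEG could mislead only by changing during storage, for example by forming peroxides. These would have to contribute twice the entire day-old rate, which is unlikely for good-quality PEG over a week, though an equally aged PEG-only blank would settle it.

Droplets also scatter at 400 nm, but steady turbidity only shifts the intercept. To distort the slope, scattering would have to rise appreciably within five minutes. That is unlikely in a suspension that has evolved over days and receives under 2% methanol.

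The measurement does cover the whole suspension, however, so it cannot distinguish more condensed protein from more reactive condensed protein. Likewise, with 50 μM protein and 120 μM ester, a short trace can include acetylation of protein side chains as well as true turnover. These points limit the mechanistic claim without undermining the rate comparison.

The result would support saying that the condensate preparation cleaves the ester about three times faster after a week than after a day, at equal total protein, while native protein gains no activity. Claiming that the droplets become intrinsically better catalysts would additionally require rates per amount of pelleted protein and product formation exceeding the protein present.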